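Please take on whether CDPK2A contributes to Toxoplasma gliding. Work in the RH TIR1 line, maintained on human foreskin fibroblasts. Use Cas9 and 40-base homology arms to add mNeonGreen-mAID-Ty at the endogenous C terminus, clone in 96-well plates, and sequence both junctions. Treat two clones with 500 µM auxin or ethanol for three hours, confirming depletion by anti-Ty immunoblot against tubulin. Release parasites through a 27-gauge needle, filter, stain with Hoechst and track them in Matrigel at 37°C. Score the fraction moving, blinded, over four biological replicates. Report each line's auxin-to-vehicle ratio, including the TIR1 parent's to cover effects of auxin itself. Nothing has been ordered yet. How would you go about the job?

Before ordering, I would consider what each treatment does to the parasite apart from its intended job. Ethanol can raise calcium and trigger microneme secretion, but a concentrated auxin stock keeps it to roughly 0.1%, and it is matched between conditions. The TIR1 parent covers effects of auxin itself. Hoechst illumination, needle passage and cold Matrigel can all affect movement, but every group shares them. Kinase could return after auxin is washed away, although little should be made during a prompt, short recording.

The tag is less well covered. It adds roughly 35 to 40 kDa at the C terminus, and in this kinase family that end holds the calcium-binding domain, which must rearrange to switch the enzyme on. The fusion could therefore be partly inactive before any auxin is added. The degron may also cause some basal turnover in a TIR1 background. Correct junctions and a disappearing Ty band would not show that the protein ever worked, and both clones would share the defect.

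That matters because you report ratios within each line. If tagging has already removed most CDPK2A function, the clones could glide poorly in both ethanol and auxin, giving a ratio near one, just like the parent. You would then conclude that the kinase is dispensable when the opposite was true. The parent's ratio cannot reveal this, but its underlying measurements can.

Those measurements would diagnose a damaged allele, but they would not give you a usable one. Since nothing has been ordered, the better question is what each part of the tag contributes. You need mAID for degradation and Ty for the immunoblot, and together they are small. The remaining 27 kDa or so is mNeonGreen, which would earn its place if you were imaging the kinase live. Your plan never does that: it tracks stained nuclei and verifies clones by sequencing.

The largest piece attached beside the regulatory domain is therefore also the dispensable one. Some kinases tolerate such a fusion, and this one might. If it does not, and gliding is sensitive to partial loss of activity, your ethanol control will already behave like a knockdown and pull the measured effect towards zero. A smaller tag should make that less likely, though it cannot exclude it.

I would build the line with mAID-Ty alone on a short linker, picking two clones by junction PCR and sequencing. Run the depletion and tracking as planned, and report absolute fractions moving beside the ratios, so that you can see whether the untreated clones match the parent.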